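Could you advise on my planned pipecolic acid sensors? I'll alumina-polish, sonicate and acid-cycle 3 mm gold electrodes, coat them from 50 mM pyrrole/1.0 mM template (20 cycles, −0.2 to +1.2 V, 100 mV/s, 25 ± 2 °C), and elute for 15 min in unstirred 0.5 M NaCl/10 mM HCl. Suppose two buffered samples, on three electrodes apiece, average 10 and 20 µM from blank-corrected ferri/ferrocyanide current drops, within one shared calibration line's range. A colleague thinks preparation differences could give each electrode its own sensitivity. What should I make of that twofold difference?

I want to work out how different the electrodes would have to be. Polishing, film thickness and overoxidation at +1.2 V can all alter the number of accessible sites, and blank correction removes an offset without correcting a slope, so your colleague's mechanism is real. But to create this result from identical samples, one trio would have to average about twice the sensitivity of the other. If I allow a rough 10–20% scatter between identically prepared electrodes, the ratio of two three-electrode means is uncertain by about 8–16%. Scatter would need to approach 40% before a chance doubling became credible, and that would usually be obvious in the individual readings.

Could something run out during coating and make later electrodes different? Each has an area of about 0.07 cm², so even a micrometre of film takes only around 0.15 µmol of pyrrole, against 50 µmol in each millilitre. Template consumption should likewise be slight. Twenty cycles take about nine minutes under instrument control, and two degrees either way might change growth rates by something like ten percent, well short of twofold.

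I also wonder about the unstirred elution. A small molecule diffuses roughly a millimetre through water in 15 minutes, and could cross a micrometre film in that time even if it moved a hundred thousand times more slowly there. The eluent volume dwarfs the film's few nanolitres. Some buried template may remain, but it should do so similarly on all six electrodes. Both readings also lie within the calibration range, so saturation is no reason to doubt them.

I would read the difference as real, with the second sample containing about twice as much pipecolic acid as the first. Electrode variation might make the true ratio something like 1.6 or 2.5, but is very unlikely to make it one. Your preparation and shared calibration are adequate for that conclusion.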